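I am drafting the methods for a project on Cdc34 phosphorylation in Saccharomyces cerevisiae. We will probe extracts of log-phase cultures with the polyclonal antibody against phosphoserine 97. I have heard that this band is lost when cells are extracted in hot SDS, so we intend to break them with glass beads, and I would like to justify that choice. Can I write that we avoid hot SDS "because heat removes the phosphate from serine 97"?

No, that wording turns a possibility into a cause. You can state that five minutes at 95°C in reducing 2% SDS leaves this site undetectable with that antibody, despite fluoride and EDTA, and that glass-bead lysis gives a band without enrichment. Heating could be to blame, but so could poor release of the phosphorylated protein or phosphatases acting during extraction. Keep your bead protocol, load the samples unheated to be safe, and write: "Cells were lysed with glass beads because this antibody does not detect Cdc34 phosphoserine 97 after hot SDS extraction."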